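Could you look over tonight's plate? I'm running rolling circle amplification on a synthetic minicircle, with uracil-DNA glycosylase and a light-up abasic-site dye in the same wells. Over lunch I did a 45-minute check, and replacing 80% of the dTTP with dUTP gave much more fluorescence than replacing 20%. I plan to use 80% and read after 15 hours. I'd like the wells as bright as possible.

Start near 1% instead. Uracil-rich reactions lead for roughly 100 minutes, but those below about 2% dUTP tend to end up brighter, so your lunchtime check favors the wrong mixture for tonight.

Set up dUTP at 0, 0.5, 1, 2, 10 and 80% of a constant dUTP plus dTTP total. Follow all 15 hours, subtract the zero-dUTP well, and choose by the last reading. Go lower if 0.5% wins. These figures rest on limited evidence, so let your own curves settle the choice.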